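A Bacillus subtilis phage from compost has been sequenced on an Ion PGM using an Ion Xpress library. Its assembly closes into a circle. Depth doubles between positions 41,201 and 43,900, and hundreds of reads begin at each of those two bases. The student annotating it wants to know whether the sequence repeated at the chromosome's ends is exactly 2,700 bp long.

Each packaged molecule carries two repeat copies, which assembly merges, doubling the depth. Fragmentation scatters internal breaks, whereas natural ends recur in every molecule and create peaks.

Now suppose the library loses a bases from the left end and b from the right. Those stretches remain covered by the other repeat copy, so they look like ordinary single-copy DNA. Each peak moves inward along with its depth step, giving:

True length = 2,700 + a + b.

Neither sharpness, agreement nor replication reveals a or b. One can be zero while the other is around 75, although that size is thinly supported and is neither a limit nor a correction. The coordinates are therefore approximate, and 2,700 bp is a likely minimum.

Measuring the two unknowns requires unfragmented virion DNA. Sanger-sequence it outward from primers inside the repeat, 150–250 bp from each candidate, continuing well past both. Each primer binds both copies, but only one template ends, so the signal roughly halves after an untemplated A. Take the base before each A as the terminus and recompute the length.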